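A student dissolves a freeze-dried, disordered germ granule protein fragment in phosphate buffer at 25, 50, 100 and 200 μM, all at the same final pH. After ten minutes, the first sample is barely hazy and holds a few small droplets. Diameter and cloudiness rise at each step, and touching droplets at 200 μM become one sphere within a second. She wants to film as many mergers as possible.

**1. The usual approach is to add more protein. When does that fail?**

It fails when a sticky domain stalls at high concentration as tiny, nonfusing droplets, which can even make the sample look clearer.

**2. Does that apply here?**

No. Her most concentrated sample has the largest droplets, and they merge promptly, as expected for a freely equilibrating liquid.

**3. Which sample should she film?**

She should use 200 μM, where more dense phase gives more encounters. She can reasonably read the faint 25 μM sample as the closest to saturation.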